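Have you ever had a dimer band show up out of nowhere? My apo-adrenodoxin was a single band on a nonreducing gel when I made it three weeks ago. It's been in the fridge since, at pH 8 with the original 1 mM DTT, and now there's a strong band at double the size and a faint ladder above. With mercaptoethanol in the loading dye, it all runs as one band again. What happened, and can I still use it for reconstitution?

Your protein has almost certainly formed intermolecular disulfides, and it should still be usable once you reduce it. This is common with apo ferredoxins, because the cysteines that normally hold the cluster are exposed. At pH 8, air oxidizes 1 mM DTT over days, even in the fridge, so three weeks left plenty of time for dimers and longer chains to form. The single band with mercaptoethanol shows that the links are reversible and argues against significant proteolysis.

Here is how I would rescue it:

- Spin it for 10 minutes at top speed in a cold microfuge, then take the supernatant into the glovebox and let it deoxygenate.
- Add fresh DTT to 10 mM and leave it for an hour or two at room temperature, still at pH 8.
- Desalt into anaerobic buffer with 2 mM fresh DTT and remeasure the protein concentration.
- Run a nonreducing gel beside the untreated stock. Treat both samples with 20 to 50 mM iodoacetamide for 15 minutes in the dark before adding SDS, so that disulfides cannot form or shuffle during heating. Keep them away from lanes containing mercaptoethanol, which diffuses sideways.
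- If it is mostly monomer, reconstitute a small portion that day with about four equivalents each of iron and sulfide.

After removing excess reagents, look for the oxidized adrenodoxin peaks near 414 and 455 nm. An extinction coefficient of about 10 per mM per cm at 414 nm will give you the loading. This is the best test of recovery, since the gel can miss disulfides within a monomer.

If the dimer persists or loading is poor, repeat the reduction in 6 M urea, add the iron and sulfide, and dilute about tenfold anaerobically so that it folds around the cluster. I would only make a new batch if that also fails.

Flash freeze whatever you don't need in single-use aliquots straight after reduction, and keep them at −80 °C.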